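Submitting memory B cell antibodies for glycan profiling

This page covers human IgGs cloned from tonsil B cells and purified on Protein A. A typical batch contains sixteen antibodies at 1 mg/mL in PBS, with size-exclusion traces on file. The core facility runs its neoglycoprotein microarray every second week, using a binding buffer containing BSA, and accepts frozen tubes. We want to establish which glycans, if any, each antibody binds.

1. Before freezing, add one volume of 10% BSA to nine of measured antibody, leaving 0.9 mg/mL IgG. Without protection, freezing can create false hits that look specific.
2. Freeze single-use tubes rapidly, since each extra thaw adds risk.
3. Submit an identically treated protein-specific IgG, because normal size-exclusion traces cannot rule out damage.
4. Read the dinitrophenylated BSA and Kdo trisaccharide spots first, as damaged IgG favors them. Remake antibodies that bind nothing else.
5. Compare against an unfrozen portion, because few antibodies have been examined this way.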